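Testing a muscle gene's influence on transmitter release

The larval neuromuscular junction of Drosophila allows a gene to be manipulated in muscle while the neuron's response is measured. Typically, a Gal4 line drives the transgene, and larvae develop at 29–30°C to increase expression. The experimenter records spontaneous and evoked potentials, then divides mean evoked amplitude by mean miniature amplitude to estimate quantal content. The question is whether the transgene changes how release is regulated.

Use co-reared driver heterozygotes as the reference, after measuring how they differ from wild type. Under warm conditions, Gal4 alone may lower quantal size by roughly a third and lift quantal content by half, although these estimates rest on limited evidence. A transgene that abolishes this compensation can therefore match wild type in quantal content, and insisting that it differ from both controls would miss it. Heat can also prevent compensation when receptors are impaired. Repeat any apparent failure at 25°C, with expression verified, before assigning the gene a homeostatic role.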